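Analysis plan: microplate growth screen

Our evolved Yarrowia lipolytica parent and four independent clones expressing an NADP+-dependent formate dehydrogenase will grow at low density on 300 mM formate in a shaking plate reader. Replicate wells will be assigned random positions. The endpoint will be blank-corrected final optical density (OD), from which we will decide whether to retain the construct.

Run every strain with and without 10 mg/L butylated hydroxytoluene, matching solvent. In this lineage, oxidative stress conceals the enzyme's benefit, but this antioxidant roughly doubles the engineered strain's OD without helping the parent. Require treated clones to beat the treated parent, with the clone-to-parent ratio rising beyond replicate scatter. Labs disagree on how added NADPH affects reactive oxygen species, so measure these in every strain, including later combinations. If clones win only under protection, retain the construct and overexpress the antioxidant gene SOD3 or GSR1.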